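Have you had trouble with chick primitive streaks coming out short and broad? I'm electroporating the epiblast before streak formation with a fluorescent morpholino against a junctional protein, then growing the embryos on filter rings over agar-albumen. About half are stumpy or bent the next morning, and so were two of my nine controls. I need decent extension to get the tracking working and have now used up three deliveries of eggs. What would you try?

I'd suspect electroporation damage or poor membrane tension first. Two of nine controls is too close to half, at these numbers, to blame the knockdown yet.

Spend one batch on unpulsed, control morpholino and targeting morpholino embryos, about ten each. If unpulsed embryos fail, blot off thick albumen so the ring grips a taut membrane, use fresh plates and keep them humid at 38 degrees. Fall back on New culture, which suits pre-streak embryos better. If both pulsed groups fail, try three 50 ms pulses at about 5 V, with the electrodes clear of the tissue.

If only the targeting group fails, it's probably real, so confirm with a second morpholino. For tracking, halve the dose or electroporate a smaller patch, and film the stumpy ones too.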